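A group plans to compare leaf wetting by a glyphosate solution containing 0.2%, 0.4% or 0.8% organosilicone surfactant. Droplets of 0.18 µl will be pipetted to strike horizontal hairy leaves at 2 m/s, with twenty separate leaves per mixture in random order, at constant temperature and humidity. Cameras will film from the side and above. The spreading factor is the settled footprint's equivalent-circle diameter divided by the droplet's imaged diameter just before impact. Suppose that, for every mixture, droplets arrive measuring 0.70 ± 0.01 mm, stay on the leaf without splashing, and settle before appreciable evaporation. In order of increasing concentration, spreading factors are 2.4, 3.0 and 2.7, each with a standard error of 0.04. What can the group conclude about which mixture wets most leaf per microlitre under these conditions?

The spreading factor is a ratio of diameters, whereas the question concerns area per volume, so the droplet volumes need to match. Surfactant could change how much liquid leaves the pipette, but a sphere of 0.70 mm holds about 0.18 µl, and every mixture arrives at that size. Nothing splashes, runs off or appreciably evaporates, so the same volume produces each footprint.

The footprint diameters are 1.68, 2.10 and 1.89 mm, giving about 12.3, 19.2 and 15.6 square millimetres per microlitre. The middle mixture therefore covers roughly 56% more than the weakest and 23% more than the strongest. Its smaller lead in spreading factor is 0.3, against a standard error of the difference near 0.057, which is more than five standard errors. A diameter uncertainty of 0.01 mm cannot erase that, and separate leaves in random order make drift or leaf variation unlikely explanations.

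The overhead camera records the liquid's outline, and on a hairy leaf a drop perched on the hairs also has an outline. However, a perched bead would give a factor near one. These footprints imply average liquid depths of only about 50 to 80 micrometres, and a solution with such low surface tension should penetrate between hairs, so I expect real spreading on the leaf. Hairs might conceal a thin fringe, but the strongest mixture would need nearly a quarter more area, hidden selectively, to catch up. Nothing given points to that.

The decline at 0.8% is not itself a sign of error. Once surface tension has reached its floor, more surfactant need not improve spreading, and aggregation or weaker surface tension gradients could reduce it. These measurements do not identify the mechanism.

The group can conclude that 0.4% wets the most leaf per microlitre of the three mixtures, at about 19 square millimetres of settled footprint. I am confident in that ranking under these conditions, although it does not locate the exact optimum concentration or establish greater glyphosate uptake.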